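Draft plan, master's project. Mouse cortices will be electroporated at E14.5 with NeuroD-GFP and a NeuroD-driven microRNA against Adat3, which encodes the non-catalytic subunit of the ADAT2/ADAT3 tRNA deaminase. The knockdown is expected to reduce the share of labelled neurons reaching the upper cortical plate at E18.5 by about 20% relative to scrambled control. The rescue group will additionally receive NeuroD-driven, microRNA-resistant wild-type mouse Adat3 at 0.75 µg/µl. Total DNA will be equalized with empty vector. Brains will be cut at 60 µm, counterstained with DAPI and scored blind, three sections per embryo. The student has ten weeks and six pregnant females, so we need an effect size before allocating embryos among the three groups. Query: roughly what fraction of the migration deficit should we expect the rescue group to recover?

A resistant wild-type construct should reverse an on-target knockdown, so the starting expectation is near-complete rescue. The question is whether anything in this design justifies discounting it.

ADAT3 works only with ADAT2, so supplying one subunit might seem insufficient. Whether it is depends on how much ADAT2 is free to pair with the new protein. The knockdown leaves the Adat2 gene alone, but that does not guarantee a spare pool, and a plasmid may make ADAT3 far faster than the cell makes its partner. Unpaired protein could wait harmlessly, be degraded or aggregate. The plan gives no way to choose among these, so reasoning identifies an untested assumption without supplying a recovery fraction.

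The outcome is an empirical fact about this complex that could not have been inferred. Resistant ADAT3 alone gives little or no correction of the migration defect, whereas ADAT3 with ADAT2 restores nearly normal positioning. Unpaired ADAT3 tends to aggregate in vitro, but that remains only a suspected explanation in neurons.

The planning value for the group as drafted is therefore about zero, and its failure would not demonstrate an off-target effect. The rescue mix should contain NeuroD-driven wild-type Adat2 alongside Adat3 at 0.75 µg/µl, with total DNA matched again. Near-complete recovery is then a reasonable forecast, though the evidence is narrow. Embryos should be divided equally among the three groups across the six litters. Comparing soluble ADAT3 in cultured cells transfected with and without Adat2 would check partner dependence without using a female.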